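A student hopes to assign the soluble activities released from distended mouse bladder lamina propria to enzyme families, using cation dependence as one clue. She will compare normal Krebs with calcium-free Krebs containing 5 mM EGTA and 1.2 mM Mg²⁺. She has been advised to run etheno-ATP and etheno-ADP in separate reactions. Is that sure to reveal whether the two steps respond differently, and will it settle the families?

**1. Will separate reactions distinguish the two responses?**

Yes, provided the control consumes enough ADP to measure. In this mixture, the EGTA buffer enhances ATP breakdown and suppresses ADP breakdown. An ATP reaction alone can hide the suppression because its AMP production stays near normal. Other groups' findings are mixed, so she should verify the directions with her own material.

**2. How should she set them up?**

She collects three enzyme pools in normal Krebs and divides each four ways. Using 10 kDa filters, she washes two portions twice into each buffer at pH 7.4. One of each pair receives 2 µM etheno-ATP, and the other 2 µM etheno-ADP. She incubates at 37°C and takes HPLC samples at 0, 10 and 60 minutes. Weak control ADP consumption calls for more concentrated enzyme.

**3. Do opposite responses identify the families?**

No. The ADP activity probably prefers Ca²⁺ to Mg²⁺, but EGTA itself might produce either effect. She should record two activity profiles and seek independent evidence, such as immunodetection, before naming families.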